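Clumps of mutant bacteria in a flow chamber look like proof that the strain can still build some biofilm. Yet the gentle flow used for growth leaves settled cells lying where they fell, and the stain colours them too. Without a faster flush, a severe attachment defect can pass for a mild one.

Photosynthesis researchers face something similar. Their purified protein complexes carry loose pigment, which absorbs light much as the built-in pigment does. Unequal carryover can make a mutation seem to alter the complex itself. Both measurements credit a structure with material that is only resting on it.

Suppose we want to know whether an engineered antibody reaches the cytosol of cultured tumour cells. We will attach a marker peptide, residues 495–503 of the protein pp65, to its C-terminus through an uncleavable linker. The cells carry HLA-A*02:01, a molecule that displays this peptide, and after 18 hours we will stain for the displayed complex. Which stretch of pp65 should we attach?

Here an event inside the cell is being inferred from a signal on its exterior. Whenever material can register without entering, entry is overestimated. The display molecules are bathed in our antibody, and if the fusion stops at residue 503, its peptide can load them directly, even with extra sequence upstream. Like the settled bacteria, antibody that merely reached the surface would be scored as a success.

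A better rinse is not the answer, because this peptide sits in the very groove that holds properly delivered peptide. The construct must instead require a cut by the proteasome, inside the cell.

Attach about residues 480–516. This provides 15 native residues before the marker and 13 after it. The tail blocks outside loading, but must be long enough to be processed: at least seven residues here, and ideally 13–16. Starting near 4 µM, compare 18 hours at 37 °C with three hours at 4 °C, when uptake stops. Accept the construct if only the warm cells stain, and an antibody unable to escape from endosomes gives background with the same peptide.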